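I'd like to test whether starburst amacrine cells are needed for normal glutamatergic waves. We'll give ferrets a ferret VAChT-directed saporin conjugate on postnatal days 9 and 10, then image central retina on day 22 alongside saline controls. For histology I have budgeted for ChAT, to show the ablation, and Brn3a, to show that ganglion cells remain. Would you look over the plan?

Add calbindin and calretinin. This conjugate removes about 90% of horizontal cells in developing central ferret retina, matching the starburst loss, while leaving most ganglion cells. Your two stains would make that lesion look selective. Include recoverin for photoreceptors, count classes across the entire depth in matched treated and saline sections, and measure thickness. You will find horizontal cells at the inner nuclear layer's outer border. Since counts cannot identify which loss alters activity, write up any change in day 22 waves as a consequence of immunotoxin treatment, without assigning it to starburst cells.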